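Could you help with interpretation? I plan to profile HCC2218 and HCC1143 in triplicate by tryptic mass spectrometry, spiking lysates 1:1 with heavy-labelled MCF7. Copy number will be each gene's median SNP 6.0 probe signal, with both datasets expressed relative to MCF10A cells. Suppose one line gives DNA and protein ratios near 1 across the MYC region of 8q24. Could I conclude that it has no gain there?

No. You could conclude only that the line resembles MCF10A there, and MCF10A itself carries a gain of 8q24 that includes MYC. Although it is non-tumorigenic and near-diploid, it is not a normal genome.

A cancer line with a similar gain would therefore give a DNA ratio near 1. For illustration, three copies divided by three looks exactly like two divided by two, and a line with the normal two copies would appear to have a loss. Your result would actually be more consistent with a shared gain.

The protein ratios cannot independently confirm normal dosage, because they have the same denominator. The heavy MCF7 standard cancels when you divide one sample by another, leaving MCF10A as the baseline, and triplicates will simply reproduce that offset.

Recall copy number against matched normal DNA, which is available from the lymphoblastoid lines for both tumours, or against a diploid reference panel. Use the SNP allele signals to estimate ploidy and absolute copies, and analyse your MCF10A stock the same way. MYC FISH with a chromosome 8 centromere probe would confirm the call.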